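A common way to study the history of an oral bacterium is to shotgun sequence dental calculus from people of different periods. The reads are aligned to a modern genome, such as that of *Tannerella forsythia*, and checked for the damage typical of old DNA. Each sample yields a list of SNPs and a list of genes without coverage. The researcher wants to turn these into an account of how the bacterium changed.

Consider how those lists arise. Calculus holds many species, and an aligner places each read on the closest acceptable sequence offered. An unlisted relative therefore supplies coverage and, being equally old, authentic damage. Roughly:

Observed differences = change within the species + divergence between species + error.

The middle term can dominate. Ancient calculus often holds *Candidatus* Tannerella abscondita, which aligns to *T. forsythia* but lacks prtH and forsylisin, so it resembles an ancestor that had yet to gain virulence.

Removing that term requires identifying genomes independently of the reference, which dictates the procedure:

1. Assemble each sample de novo and bin it, keeping genomes at least 50% complete and under 10% contaminated.
2. Cluster them with ancient and modern genomes from the whole genus at 95% average nucleotide identity.
3. Confirm that clusters form clades in marker gene trees.
4. Only then choose one reference per cluster, map competitively, and compare periods within each species.

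Error remains, so verify assembly gaps against reads, remembering that AT-rich genes can vanish from both.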